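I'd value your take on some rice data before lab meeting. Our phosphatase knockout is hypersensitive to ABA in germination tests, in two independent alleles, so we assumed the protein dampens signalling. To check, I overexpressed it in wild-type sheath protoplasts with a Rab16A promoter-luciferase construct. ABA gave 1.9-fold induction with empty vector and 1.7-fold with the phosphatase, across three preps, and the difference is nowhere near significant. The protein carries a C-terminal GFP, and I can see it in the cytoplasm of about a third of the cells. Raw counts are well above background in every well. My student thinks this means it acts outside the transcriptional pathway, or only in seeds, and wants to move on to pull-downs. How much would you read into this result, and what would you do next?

I would read very little into it. Rab16A is normally strongly induced by ABA, so 1.9-fold suggests the assay is barely working, and it leaves too little room to detect partial repression. Two knockout alleles are much stronger evidence, and I would hold off on pull-downs.

1. Fix the induction first. Protoplasting stress may already have activated the promoter, so compare untreated counts with a minimal-promoter control. Use well-watered seedlings and less reporter, and try 0, 1, 10 and 50 µM fresh ABA for 6 and 16 hours, normalising to ubiquitin-driven Renilla. Aim for tenfold.
2. If it stays weak, measure native Rab16A by qPCR. Strong induction points to the reporter, while weak induction or a high baseline relative to intact sheath points to the cells or treatment. If it is the reporter and you rest the cells overnight, luciferase made before treatment may be masking the rise. That may not hold in rice, so compare with adding ABA about six hours after transfection.
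3. Retest at a submaximal ABA dose, with a known clade A PP2C as a positive control. Include untagged and catalytically dead versions of your protein, because fluorescence doesn't prove the fusion works. A third of cells expressing is fine, since co-transfected plasmids mostly enter the same cells.

Meanwhile, measure Rab16A and OsLEA3 in ABA-treated knockout and wild-type seedlings and embryos. That tests your student's ideas directly, and still works if the phosphatase is already in excess in wild type. Hyperinduction only in embryos would support a seed-specific role.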